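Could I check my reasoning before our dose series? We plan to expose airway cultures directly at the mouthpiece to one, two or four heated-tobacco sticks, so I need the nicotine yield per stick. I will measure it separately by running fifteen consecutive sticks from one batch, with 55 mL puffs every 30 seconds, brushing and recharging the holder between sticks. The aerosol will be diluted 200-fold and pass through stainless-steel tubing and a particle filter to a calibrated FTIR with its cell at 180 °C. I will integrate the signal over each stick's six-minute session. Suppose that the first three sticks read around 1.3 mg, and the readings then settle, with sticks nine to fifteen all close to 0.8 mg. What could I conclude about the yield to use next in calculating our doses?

My first temptation is to trust the plateau, but the cultures sit at the mouthpiece, so I need to know whether the sticks or the sampling path changed.

Could the source be fading? One batch, with brushing and recharging, argues against stick differences, residue and battery decline. Could the steel be conditioning? Filling adsorption sites should make readings rise, as should carryover, whereas these fall. Condensation in a cell at 180 °C is implausible, but the filter is not stated to be heated, and it accumulates material throughout.

Twelve puffs give 12 × 55 mL × 200 = 132 L, so nicotine averages 1.3 mg/0.132 m³, or about 10 mg/m³. That is well below its room-temperature saturation level of a few hundred mg/m³, so much of it can evaporate and pass a clean filter. Assuming 4 mg of glycerol per stick, I get 4/0.132 ≈ 30 mg/m³, against saturation of roughly 1 mg/m³. Even with several times less glycerol, liquid should collect on a cool filter.

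That growing deposit could absorb nicotine vapour from each puff and release it too slowly to be counted within the session. This fits the direction of the drift, and the plateau could simply reflect a steady loss. It remains an inference, but your cultures would experience no such loss.

I would therefore use 1.3 mg per stick provisionally, giving nominal emitted doses of 1.3, 2 × 1.3 = 2.6 and 4 × 1.3 = 5.2 mg. I am moderately confident that it is the better figure, although even a clean line may lose some nicotine. Before dosing, I would run to the plateau, replace only the filter and measure another stick. I expect a rebound towards 1.3 mg, and without one I would treat the yield as unresolved.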